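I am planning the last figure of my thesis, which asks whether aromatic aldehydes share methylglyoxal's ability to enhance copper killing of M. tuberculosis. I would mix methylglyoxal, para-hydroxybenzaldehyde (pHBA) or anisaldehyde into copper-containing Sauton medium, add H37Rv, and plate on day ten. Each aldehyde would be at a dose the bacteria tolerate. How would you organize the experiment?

As drafted, your figure could wrongly suggest that aromatic aldehydes shield the bacteria from copper. Premixing delivers everything at once, and in workers' experience pHBA appears to lessen killing under that condition, for reasons nobody has established. Given a day beforehand, it increases killing.

Start with bacteria in copper-free Sauton and divide that culture. On the first day, give one portion 1.2 mM pHBA and another the tolerated dose of anisaldehyde. After 24 hours, give a third portion anisaldehyde and a fourth freshly diluted methylglyoxal, and immediately add copper to all four. Resist moving methylglyoxal forward for symmetry, since in practice that raises survival above copper alone. Anisaldehyde appears twice because you cannot infer its timing from pHBA.

Run a few copper concentrations, with untreated and single-agent controls for each addition time. Plate after ten days at 37°C and replicate independently.

Should anisaldehyde fail both ways, check for countable copper-only survivors and try different doses and head starts before calling it negative. In the figure, label every treatment with its addition time and show both anisaldehyde arms.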